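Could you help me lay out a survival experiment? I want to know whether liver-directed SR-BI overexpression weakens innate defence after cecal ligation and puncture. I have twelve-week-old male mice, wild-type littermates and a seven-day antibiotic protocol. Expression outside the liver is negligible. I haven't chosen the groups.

Start from the fact that this receptor removes material from blood. However local its expression, any tissue living on that material may go short. Mouse adrenals depend on HDL cholesterol, and in such transgenics they can be almost devoid of lipid before surgery, probably because the liver takes their share. The weaker corticosterone response can cause deaths that you would blame on innate defence.

First compare adrenal Oil Red O staining in about five mice per group, and septic corticosterone in about eight. Then use four groups, with steroid and vehicle in each genotype. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, followed by half doses daily for four days. Allow about 17 mice per arm for a large rescue, and more to test an interaction. Measure benefit against each genotype's own vehicle group, since the curves can also converge when steroids hurt the wild-types.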